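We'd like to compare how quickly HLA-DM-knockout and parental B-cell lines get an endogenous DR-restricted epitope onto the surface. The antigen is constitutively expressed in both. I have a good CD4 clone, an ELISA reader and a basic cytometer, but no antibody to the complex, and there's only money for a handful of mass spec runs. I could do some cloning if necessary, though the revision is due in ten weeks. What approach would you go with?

I'd strip surface peptides with acid, then follow recovery with your clone on fixed cells. It needs no cloning and leaves the antigen at its normal level.

Class II resists the usual brief class I strip, but a longer, cold one can remove its epitopes and leave B-cell lines able to present again. Wash in PBS and resuspend gently in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Epitopes and lines may differ, so spend the first week checking for near-complete loss of recognition in both lines, with good viability after overnight culture. Stripped cells should still stimulate when pulsed with peptide.

Then strip, neutralise with excess medium, wash, return to 37 °C and sample at 0, 2, 4, 8, 24, 48 and 72 hours. Fix in 1% paraformaldehyde for 10 minutes, quench with glycine, wash well and assay everything together by IFN-gamma ELISA. Include unstripped cells at each time, a brefeldin A control to check that recovery needs new export, and flow staining for DR.

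Convert responses to peptide equivalents using a titration on each fixed line, since DM loss changes peptide loading. Compare half-times to each line's own plateau across three experiments. Check first that the knockout presents enough to measure, and remember that complex stability also affects half-time.

If stripping fails by week two, spend the mass spec runs on a SILAC pulse with targeted detection, provided a pilot finds the epitope. Inducible antigen is a poor substitute, as waiting for protein to accumulate can add days of lag. You'd also have to knock out the endogenous gene, which is tight in ten weeks.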